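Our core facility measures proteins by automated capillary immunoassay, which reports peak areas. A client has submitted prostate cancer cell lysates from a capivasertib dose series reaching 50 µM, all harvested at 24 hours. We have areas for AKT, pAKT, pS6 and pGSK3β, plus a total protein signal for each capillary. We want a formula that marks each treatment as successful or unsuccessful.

Within the linear range, a peak area equals k × L × c, where k is the assay response, L is the protein loaded and c is the target's abundance. Dividing by the total protein signal cancels L, and dividing by vehicle cancels k:

F = (area/total protein) in treated cells ÷ (area/total protein) in vehicle.

Using AKT as the reference instead gives F(target)/F(AKT), which is the desired quantity only when F(AKT) = 1. Prolonged exposure to ATP-competitive inhibitors can lower AKT abundance, whatever instrument measures it. That reference can therefore inflate results, and requiring F(AKT) near 1 can reject effective doses.

It follows that success means F(pS6) and F(pGSK3β) are below their cutoffs, with comparable total protein signals. F(AKT) is free to fall or stay level.

No universal cutoffs exist. Derive them from roughly three independent pilots per dose, verify that vehicle pairs fail, and lock them before phenotyping. Use those runs to check viability and establish the direction of F(pAKT), which usually exceeds 1 but need not in every setting.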